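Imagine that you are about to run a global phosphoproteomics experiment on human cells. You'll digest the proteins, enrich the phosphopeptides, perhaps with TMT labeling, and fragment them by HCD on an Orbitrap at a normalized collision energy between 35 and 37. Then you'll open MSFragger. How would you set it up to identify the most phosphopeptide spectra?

Many of you would cover both possibilities, with a variable modification for phosphate that stays and a labile offset for phosphate that leaves. For label-free samples at NCE 25, that's fine. At your energy, though, offsets alone win, by about 15% in matches without labels and a few percent with TMT. So take phosphate out of the variable list. Turn on labile mode, and give S, T and Y offsets of 0, 79.96633, 159.93266 and 239.89899 daltons. Those totals identify the peptide without placing each phosphate, so finish by localizing the sites in a separate step.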